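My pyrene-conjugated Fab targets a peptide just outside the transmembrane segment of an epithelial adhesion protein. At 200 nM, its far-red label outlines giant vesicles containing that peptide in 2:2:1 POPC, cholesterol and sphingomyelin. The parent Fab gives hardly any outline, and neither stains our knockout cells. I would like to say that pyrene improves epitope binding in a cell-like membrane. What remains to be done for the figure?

Make peptide-free vesicles with 0–5 mol% DSPE-PEG2000, and find the least PEG-lipid that makes 200 nM conjugate read like the parent. Score at least 20 vesicles per level as equatorial rim intensity over background, where 1 means nothing detectable has bound.

Your present outlines could come from pyrene entering the bilayer, which cholesterol tends to encourage. The knockout cells cannot exclude this, because their glycocalyx probably provides a barrier that your vesicles lack. PEG stands in for it.

A likely recipe is 38.8% POPC, 38.8% cholesterol, 19.4% sphingomyelin and 3% PEG-lipid by moles. It has support from only one Fab, so let the titration decide.

At your chosen level, add one anchored peptide per 250 lipids before electroformation. Show both Fabs against intact epitope, a binding-site alanine mutant and no peptide, alongside wild-type and knockout cells. Your claim holds if the conjugate's advantage persists and requires intact epitope. Also include PEGylated POPC vesicles with epitope, since the parent may bind those while remaining undetectable on cholesterol-rich membranes.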